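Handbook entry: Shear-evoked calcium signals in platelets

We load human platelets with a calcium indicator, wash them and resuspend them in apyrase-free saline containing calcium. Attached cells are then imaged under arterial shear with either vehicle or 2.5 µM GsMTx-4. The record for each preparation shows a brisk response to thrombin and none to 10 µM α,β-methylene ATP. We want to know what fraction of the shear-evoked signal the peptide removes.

1. Check whether P2X1 is functional. When it is, as in whole blood, GsMTx-4 partly inhibits it, so both compared samples need the antagonist NF449. These platelets have no apyrase and do not respond to the P2X1 agonist, so the channel is already desensitised.
2. Compare GsMTx-4 directly with vehicle, because NF449 would have no P2X1 activity to remove.
3. Calculate 100 × (1 − treated/vehicle) for each preparation, so that each supplies its own baseline.
4. Call this percentage GsMTx-4-sensitive, since naming the channel requires genetic evidence.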